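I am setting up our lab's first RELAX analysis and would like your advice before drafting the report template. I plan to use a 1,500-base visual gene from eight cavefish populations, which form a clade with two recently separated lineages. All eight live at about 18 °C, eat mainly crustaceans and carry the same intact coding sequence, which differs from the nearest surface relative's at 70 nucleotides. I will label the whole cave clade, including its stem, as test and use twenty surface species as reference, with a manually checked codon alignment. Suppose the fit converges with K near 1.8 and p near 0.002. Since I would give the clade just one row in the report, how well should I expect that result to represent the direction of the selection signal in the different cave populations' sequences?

A single K can conceal disagreement, because RELAX fits one shared exponent to all test branches. Your two lineages could in principle be under different pressures, and similar temperature and diet would not exclude that for a visual gene. But all eight populations carry the same coding sequence, so there are no opposing sequence signals to average. Testing each population alone against the same references would supply identical data.

The next issue is where the signal comes from. Reading K as a property of a clade assumes that substitutions are spread across its branches. Here, the branches within the clade should have essentially zero length. The 70 differences lie on the cave stem and on the branch leading to the surface relative, and only the stem's share informs the test side. You therefore have one shared history, rather than eight confirmations.

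Could the identity itself show continuing strong constraint? Not by itself, since synonymous sites are identical too, which recent separation or gene flow could readily explain. An intact reading frame also cannot exclude recent relaxation, as disabling mutations take time to appear. Some stem changes may even predate cave entry.

Could the direction be an artifact? Your checked alignment removes a common cause, and twenty surface species should give a reasonable reference. At most about 70 observed changes may leave the size of K imprecise, but p near 0.002 supports K above one under the model. That means intensification, which can reflect stronger purifying selection, stronger positive selection or both.

Use one row. I am very confident that it will represent all eight sequences equally well, though it cannot establish the selection acting in each population today. Label it along these lines: "Cave clade including stem, eight populations with one identical coding sequence: intensified selection relative to surface species, K ≈ 1.8, p ≈ 0.002, with the signal arising on the shared stem."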